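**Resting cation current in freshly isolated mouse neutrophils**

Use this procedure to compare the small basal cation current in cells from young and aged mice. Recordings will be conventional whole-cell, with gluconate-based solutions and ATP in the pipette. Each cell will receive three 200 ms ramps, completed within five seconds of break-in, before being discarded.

1. Use the listed solutions without an anion channel blocker. The "swelling-activated" anion current contaminates small signals when neutrophils are dialysed for minutes, but these ramps end before it develops.
2. Obtain a tight seal and cancel pipette capacitance beforehand, because leak and transients obscure small currents.
3. Start the ramps immediately on rupture, so that every cell is sampled at the same stage.
4. Correct for the junction potential, which is appreciable with gluconate.
5. Average the ramps to reduce noise, normalise to cell capacitance, and compare the age groups.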